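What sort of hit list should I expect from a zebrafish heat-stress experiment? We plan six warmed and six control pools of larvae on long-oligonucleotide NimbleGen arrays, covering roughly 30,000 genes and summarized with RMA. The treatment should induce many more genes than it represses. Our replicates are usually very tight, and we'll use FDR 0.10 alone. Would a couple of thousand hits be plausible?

Best answer: You might get that many, but the number could say as much about the processing as about the fish. You have a response weighted to one side, a method that equalizes distributions, and enough precision to detect tiny offsets. The first two probably combine to nudge unchanged measurements off zero in a brightness-dependent way, and precision turns those nudges into significance.

So you could see real heat-induced genes accompanied by many slight changes, quite possibly apparent decreases, clustered at particular intensities. It would be easy to call that broad reprogramming. With Affymetrix chips, skew remaining after RMA can account for most of such a list. On your platform, treat it as a suspicion until you've looked.

Plot M, the difference in group log2 means, against A, their average, and colour the significant genes. Plot each array against a trimmed-mean reference too. Hits riding along an arch or an S are the warning sign.

If you find skew, drop the controls, rank genes within arrays, and prune those with the largest rank variance across all twelve. Use four equal prunings, re-ranking between them, to reach 5,000 genes. Fit each array's lowess curve on that set, span 0.25, and subtract it from every gene. The plots should flatten. The list may shrink, or grow if skew was inflating variance, so retest before quoting any count.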